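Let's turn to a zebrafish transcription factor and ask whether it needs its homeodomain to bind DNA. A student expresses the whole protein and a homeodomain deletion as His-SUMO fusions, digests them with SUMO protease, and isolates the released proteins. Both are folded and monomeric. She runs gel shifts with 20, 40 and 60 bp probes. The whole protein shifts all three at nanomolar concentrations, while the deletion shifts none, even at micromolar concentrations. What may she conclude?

First, establish what was actually in the binding reaction. Had these still been fusions, we would repeat the comparison untagged, because a shared tag can block a backup DNA contact that only the deletion depends on. But she isolated the released proteins, so there is no tag to obstruct anything. Her answer also holds from short probes to long ones. She can therefore read the gels in the ordinary way, with no additional constructs. The homeodomain is required for detectable binding under these conditions.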